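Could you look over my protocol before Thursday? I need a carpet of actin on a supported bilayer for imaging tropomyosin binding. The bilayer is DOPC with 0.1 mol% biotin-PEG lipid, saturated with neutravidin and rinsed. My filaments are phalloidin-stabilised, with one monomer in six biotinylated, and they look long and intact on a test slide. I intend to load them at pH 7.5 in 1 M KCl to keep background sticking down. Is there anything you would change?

Go ahead with that buffer. High salt causes trouble when the linker is avidin, whose positive charge draws negatively charged actin close enough for biotin to bind. Screening that attraction can leave the membrane almost empty. You are using neutravidin, which carries little net charge at pH 7.5 and captures filaments at either 50 mM or 1 M KCl, so your loading does not depend on that attraction.

Pipette the filaments with a cut tip to give roughly 10–100 nM actin in the chamber, since concentrated additions tend to land as tangles. Wait about ten minutes and repeat until the density stops rising, usually after two to five additions. Rinse with five to ten chamber volumes of loading buffer.

Look for stationary lines in TIRF, and use widefield to see whether any dots are really long filaments anchored at one point. Include the usual chamber with biotin-blocked neutravidin, which should retain very little actin. Then exchange into your imaging buffer, confirm that the carpet stays put, and add the tropomyosin.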